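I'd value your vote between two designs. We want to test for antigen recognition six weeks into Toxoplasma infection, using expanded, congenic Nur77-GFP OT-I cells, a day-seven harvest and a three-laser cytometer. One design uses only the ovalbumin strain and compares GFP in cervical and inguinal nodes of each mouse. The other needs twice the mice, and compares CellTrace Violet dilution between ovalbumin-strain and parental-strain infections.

The cheaper design takes two things on trust: that its indicator follows the stimulus, and that its reference sample has escaped the stimulus. When neither is verified, equal readings could mean no response, a blind indicator or a positive reference, and the data cannot tell you which.

Both assumptions are unsafe here. A week after transfer, GFP in expanded cells may be no higher with ovalbumin than without it, and the explanation is unsettled. Inguinal nodes, meanwhile, can hold as large a share of divided donors as brain-draining nodes, even with very little parasite DNA outside the brain. Antigen might linger from the acute phase, or divided cells might travel there. Either way, your within-mouse comparison could come out flat and hide a real response.

Pay for the second design. In this model, complete dye dilution is some four to six times as frequent with antigen, so it can answer where the reporter cannot. Infect both groups at the same time, and label the expanded cells immediately before transfer. Keep the node types separate, gate on the congenic marker, and calculate the percentage of recovered donors with no dye left. For each node type, subtract the parental mean from the ovalbumin mean, and base your conclusion on whether that difference stays positive across experiments.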